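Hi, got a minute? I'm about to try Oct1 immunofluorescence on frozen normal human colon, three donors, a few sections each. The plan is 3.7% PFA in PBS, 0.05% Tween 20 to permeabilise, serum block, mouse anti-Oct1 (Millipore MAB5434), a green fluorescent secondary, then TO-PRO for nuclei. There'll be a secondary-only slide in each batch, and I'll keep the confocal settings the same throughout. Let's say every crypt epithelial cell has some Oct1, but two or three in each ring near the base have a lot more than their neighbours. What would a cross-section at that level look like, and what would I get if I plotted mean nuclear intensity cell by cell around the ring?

I'm picturing a crypt cut transversely: a small lumen surrounded by epithelial cells, with their nuclei towards the outer edge. Oct1 is nuclear, and ordinary indirect immunofluorescence should preserve the ranking of cells by abundance, provided the brightest nuclei don't saturate the detector.

I first wonder whether 0.05% Tween gives enough nuclear access after PFA. It is mild for intact cells, but freezing and sectioning disrupt membranes and cut through many nuclei. Access would have to vary greatly between neighbours to hide or imitate a large expression difference. I think somewhat weaker staining deep in the section is more likely, so I'd compare nuclei at a similar depth.

Then I wonder about recognition of Oct2, Oct4 or Oct6, which a secondary-only slide wouldn't reveal. That would require both appreciable cross-reactivity and plenty of the related protein in these cells. Oct2 is mainly lymphoid, Oct6 is associated chiefly with neural tissue and squamous epithelia, and Oct4 protein is not expected at meaningful levels in normal adult colon. I'd exclude lymphocytes from the outlines, but I see little reason for this to change the epithelial pattern.

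So, taking your TO-PRO to be the usual far-red TO-PRO-3, I expect a ring of counterstained nuclei, all with weak to moderate green signal and two or three that are conspicuously brighter. The lumen and goblet-cell mucin should be largely dark, and some surrounding stromal nuclei will probably stain too, since Oct1 is widely expressed. Plotting mean nuclear intensity around the ring should give a slightly uneven baseline above the secondary-only level, with two or three clear peaks, or a broader peak where bright cells are adjacent. An individual optical section may show fewer if a bright nucleus lies outside the plane.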